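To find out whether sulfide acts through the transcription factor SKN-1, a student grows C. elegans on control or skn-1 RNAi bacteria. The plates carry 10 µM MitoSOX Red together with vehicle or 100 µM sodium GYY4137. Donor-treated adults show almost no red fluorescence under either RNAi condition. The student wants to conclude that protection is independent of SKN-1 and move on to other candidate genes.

Question 1. Do the images justify dropping SKN-1?

They do not. GYY4137 can quench MitoSOX when both are on one plate. Worms lacking usable probe would be dark under either RNAi condition, hiding any dependence on the gene. Unstained and oxidant-only controls would miss this because neither brings donor and dye together.

Question 2. How can the student find out whether the reagents interfere?

He should leave out the worms. Support for the effect is qualitative and scant, and its chemistry is unsettled, so his own test matters. He prepares four kinds of seeded plate, containing vehicle, donor, dye with vehicle, or dye with donor. Using the original mixing order and incubation time, he compares color and fluorescence. He also makes these mixtures in buffer with xanthine and xanthine oxidase, since the dye is dim until oxidized. He divides (dye with donor − donor alone) by (dye with vehicle − vehicle alone). A result under one, beyond replicate noise, means shared exposure cannot be trusted.

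Question 3. What experiment would address the genetic question?

He must stain after treatment, piloting this unvalidated approach first. Synchronized L1 larvae from all four groups grow to young adulthood at 20°C without dye. He washes them three times in M9 and transfers them to identical donor-free plates with 10 µM MitoSOX, based on total plate volume. Staining proceeds in darkness only until vehicle animals clearly exceed autofluorescence, because protection may wane after withdrawal. After one hour on seeded plates lacking both reagents, he images at fixed settings and quantifies the terminal pharyngeal bulb from raw files.

Controls given donor briefly before washing should match vehicle animals, though internalized donor could still interfere. He also measures membrane potential, which affects dye uptake, and confirms decreases with a genetically encoded mitochondrial sensor. Only then should he compare the donor's effect between RNAi conditions.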